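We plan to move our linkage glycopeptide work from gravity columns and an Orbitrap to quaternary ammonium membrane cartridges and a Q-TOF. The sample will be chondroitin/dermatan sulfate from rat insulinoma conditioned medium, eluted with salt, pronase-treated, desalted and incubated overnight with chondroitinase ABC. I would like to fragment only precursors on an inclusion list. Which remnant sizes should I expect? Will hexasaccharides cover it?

Your cartridge is still an anion exchanger, so it will collect nucleic acids along with the glycosaminoglycans. These can inhibit chondroitinase ABC, leaving mainly octasaccharides despite the overnight incubation, as happens in pronase-digested material from a rat insulinoma line. Changing spectrometers cannot alter that, and a hexasaccharide inclusion list would leave those forms unfragmented.

Before the lyase, add 20 mU benzonase per 20 µg of glycosaminoglycan in 50 mM Tris-HCl (pH 8.0), 1 mM CaCl2 and 2 mM MgCl2. Allow 2 hours at 37 °C, inactivate by heating, and clear at 500 × g for 2 minutes. Rinse the supernatant with water on a 10 kDa filter, using three 5-minute spins at 5000 × g. Don't drop the heating or rinses, which may supply part of the benefit.

Afterward, expect restored digestion and less oligonucleotide background, possibly with some longer remnants left. A bigger list alone would not remove that background. Do the cleanup, and target six to fourteen sugars, including sulfated and sialylated forms.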